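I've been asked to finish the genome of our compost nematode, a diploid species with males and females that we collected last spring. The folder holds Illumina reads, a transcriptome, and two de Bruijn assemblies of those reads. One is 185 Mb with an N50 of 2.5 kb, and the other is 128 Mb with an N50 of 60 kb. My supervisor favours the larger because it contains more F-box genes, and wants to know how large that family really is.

The same reads produced an extra 57 Mb, and that needs explaining first. With heterozygosity near or above 1%, an assembly that falls apart tends to swell with redundant scraps, probably separated alleles. The bigger file could actually hold less of the genome.

First I need expectations that depend on neither draft, so I'll get haploid size and heterozygosity from the read k-mers.

Next I'll run a few more assemblies, moving settings one notch at a time, because failure can be sudden. Too few species and assemblers have been examined for me to borrow safe values. I'll total each at 200 bp and 1 kb minimum lengths and distrust any that plunge. Trimming to a plausible size restores nothing.

Then comes the test I care about most. For every draft I'll align the reads, remove duplicates, call variants, and compute SNPs per base. If the 185 Mb version is inflated, each allele's reads will settle on their own contig, and heterozygosity will fall well below expectation. I'll keep a contiguous draft that fits both estimates.

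Should a trusted reference turn up, I'll align and calculate the expanded share as [A − R(1 − m)]/A, where A and R are draft and reference lengths and m is the missing reference fraction.

I'll also tally gene models with neither transcript nor protein backing. BUSCO can miss duplication when the copies are in pieces.

For the F-box regions, I'll pair each draft with my best at 98% identity, using each reference base once, and loosen to about 80% for merged paralogs. Extra length with reduced depth and heterozygosity points to expansion, while the opposite points to collapse. Reduced depth with raised heterozygosity may mean both, and sends me to the repeats.

Last, I'll run functional enrichment between drafts, all cut at 1 kb, with false-discovery correction. Anything significant is an artifact. Even the 128 Mb draft needs this, since local gains and losses can cancel.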